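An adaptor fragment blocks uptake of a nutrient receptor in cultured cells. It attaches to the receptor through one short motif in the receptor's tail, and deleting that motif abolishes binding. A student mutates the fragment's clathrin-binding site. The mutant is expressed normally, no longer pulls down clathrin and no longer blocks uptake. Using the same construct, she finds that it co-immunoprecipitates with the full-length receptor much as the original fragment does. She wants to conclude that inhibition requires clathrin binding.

**1. When can a positive co-immunoprecipitation conceal a binding defect?**

It can do so when an inhibitor holds its target at two or more sites. One contact may keep the proteins together after the mutation has destroyed another. Each contact must then be tested separately, using targets that lack one binding region at a time.

**2. Does this student need those extra targets?**

She does not. The fragment attaches through one motif, and binding disappears without it. There is no second contact to sustain the pull-down, so the full-length receptor already tests the interaction she cares about. She also used the construct from her uptake assay, so the control applies to the right protein.

**3. What should she report?**

She can use the ordinary interpretation: "The mutation removed detectable clathrin binding and relieved inhibition while preserving receptor association, supporting a requirement for clathrin binding." She should not claim unchanged affinity or direct contact from this blot, because a qualitative pull-down from cell lysate establishes neither.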